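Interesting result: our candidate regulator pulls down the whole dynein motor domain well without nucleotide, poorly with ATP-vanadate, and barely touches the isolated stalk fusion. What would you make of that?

My best bet is that it prefers dynein's strong microtubule-binding conformation, which dominates without nucleotide. The fusion result doesn't yet exclude the stalk, and I see three possibilities:

- The fusion may be in the wrong state. Its junction sets the coiled-coil register, and a weak-binding register would mimic ATP-vanadate, explaining both negatives. Check the actual boundaries: in yeast seryl-tRNA synthetase fusions, Dyn1 3019 to 3309 gives the stronger 85:82 register, while 3015 to 3309 is weak.
- The site may be on the ring, linker or stalk base, which also rearrange with nucleotide. This becomes the favorite if your fusion already binds microtubules tightly.
- The fusion may be misfolded or carry only part of the site, so check it by gel filtration and consider a longer stalk.

The quickest check is to pellet your fusion with 0 to 20 µM microtubules, expecting a Kd of roughly 1 µM for the strong state. Then repeat the pull-down with strong and weak fusions at 1 to 5 µM, alongside carrier alone. For a strong yeast version, graft 3097 to 3220 onto the synthetase's own coiled coil, or keep the stalk by locking 3019 to 3309 with a K3077C/A3250C disulfide in non-reducing buffer. Keep washes brief so that you don't lose a fast-dissociating complex. Add ATP-only and vanadate-only motor samples too, in case either acts on the regulator itself.

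If neither fusion binds, try a motor lacking the microtubule-binding domain. Retained binding would place the site elsewhere, and crosslinking mass spectrometry on the nucleotide-free complex could locate it.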